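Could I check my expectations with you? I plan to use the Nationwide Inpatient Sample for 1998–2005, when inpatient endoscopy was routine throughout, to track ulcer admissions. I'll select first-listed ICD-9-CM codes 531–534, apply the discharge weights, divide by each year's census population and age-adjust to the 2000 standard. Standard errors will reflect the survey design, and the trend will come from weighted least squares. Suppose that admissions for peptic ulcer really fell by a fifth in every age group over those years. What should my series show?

The main thing that could separate your series from the true trend is a change in labelling. Endoscopy can turn a presumed ulcer into gastritis or duodenitis, moving the admission into code 535 and creating a decline on paper. But that requires diagnostic practice to change during your window, and inpatient endoscopy was routine throughout. To manufacture a fall as large as yours, about one in five admissions called ulcers in 1998 would have to be called something else by 2005. Some drift is possible, but that much is implausible, especially as many of these patients have bleeding or perforation with a directly observed lesion. Tabulating 535 and 578, for gastrointestinal haemorrhage, alongside would show any sizeable compensating rise.

The sample also changed as more states joined. However, your years begin with the 1998 redesign and end well before the 2012 one, and the weights scale each year to national totals. For such a common diagnosis, changing coverage should produce wobble of roughly a few percent, well short of a fifth.

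Your series should therefore show the real decline, with the 2005 age-adjusted rate at about 0.80 of the 1998 rate. Because every age group falls by the same proportion, any fixed age standard preserves that ratio. If the fall is steady, expect about 3.1% a year over the seven intervals, with a clearly negative fitted slope. The weighted number of admissions will fall less, by roughly 10–15%, because the population grew and aged.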